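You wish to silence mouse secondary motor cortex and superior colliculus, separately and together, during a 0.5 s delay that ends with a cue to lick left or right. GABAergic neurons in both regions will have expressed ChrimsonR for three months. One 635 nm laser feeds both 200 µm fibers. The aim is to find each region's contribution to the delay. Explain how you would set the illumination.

Model answer: The manipulation must be complete within one interval and gone by the next. It is tempting to calculate the dosing from the decay of the components, but an intact network can recover far more slowly. Excess drive then extends the effect beyond the intended interval.

Here a rate derived from opsin and GABA-A kinetics, or borrowed from 40 Hz protocols, could be about four times what cortex needs. Suppression could run into the licking period, and a fault in responding would be scored as a fault in the delay. Why it persists is unknown, so the rates have to be measured.

I would use 2 ms pulses at 2 mW, measured at the patch cable tip, starting at 10 Hz in cortex and 20 Hz in the colliculus, where slower trains silence only partly. These are provisional values. In awake mice with matching expression time, I would record each region at 5, 10, 20 and 40 Hz, with about 20 repeats. For each, I would select the lowest rate giving nearly complete suppression, and require recovery to be brief relative to the response period.

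When the laser drives both fibers, I would use the lower rate to preserve timing, report the other region as partly silenced, and compare this condition only with single-region trials at the same settings.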